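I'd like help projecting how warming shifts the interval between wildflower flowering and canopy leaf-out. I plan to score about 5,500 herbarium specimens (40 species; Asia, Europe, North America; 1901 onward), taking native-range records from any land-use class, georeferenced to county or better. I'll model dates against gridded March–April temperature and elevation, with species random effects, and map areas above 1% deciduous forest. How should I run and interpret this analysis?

Pooling land uses deserves a quick calculation. An open or urban site might run roughly 1–2°C warmer than its grid cell, advancing dates by 3–8 days at a typical 3–4 days per °C. A constant offset mostly changes the intercept and scatter, though. To bias the slope, it must track gridded temperature. Even if a fifth of your sites gained an extra degree for every degree of long-term warming, that component of the slope would inflate by only about 20%, and yearly weather variation would dilute it further. Bias shared by trees and wildflowers also partly cancels. County-level locations similarly add mostly noise outside mountainous areas.

I would proceed with the pooled records. Fit temperature slopes by plant group and continent, allowing species their own intercepts and slopes, and check stability after dropping urban and mountainous records. Define the interval as leaf-out minus flowering, then multiply the difference in slopes by projected March–April warming, propagating both uncertainties. If trees advance 4 days per °C and wildflowers 3, warming of 3°C shortens it by 3 days.

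Read the map as regional average change for deciduous forest within those cells, and flag temperatures beyond your sampled range, where chilling or daylength could limit further advance.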